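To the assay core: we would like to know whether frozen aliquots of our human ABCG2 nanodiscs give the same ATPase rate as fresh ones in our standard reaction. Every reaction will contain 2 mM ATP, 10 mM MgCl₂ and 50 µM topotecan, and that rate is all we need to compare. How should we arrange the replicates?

You are reading a drug-loaded pump that also turns over empty, so the drug's apparent effect depends on which cycle is faster in that membrane. Topotecan stimulates ABCG2 in liposomes but slows it in nanodiscs, probably by delaying closure, although estrone-3-sulfate still raises the disc rate.

That misleads when a compound is classified against a drug-free baseline. Both of your arms contain the same topotecan concentration, and whether their rates agree doesn't depend on where that baseline lies.

An ordinary paired design will do. Split three independent preparations into fresh and frozen portions, assay each in triplicate, and report the frozen-to-fresh ratio with its confidence interval across preparations.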